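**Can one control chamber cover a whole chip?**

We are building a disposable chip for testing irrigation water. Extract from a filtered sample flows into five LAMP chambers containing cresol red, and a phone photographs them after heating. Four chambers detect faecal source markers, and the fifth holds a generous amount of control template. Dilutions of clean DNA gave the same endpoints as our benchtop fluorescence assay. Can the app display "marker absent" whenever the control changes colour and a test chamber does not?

The colour in your photographs arises because DNA synthesis releases protons into a barely buffered liquid. The dye changes only once enough acid has built up, so an unchanged chamber may hold either no product or a modest amount. Water extracts can leave one primer set short of that point while its neighbours work. Neither a generous control nor clean DNA will expose this.

Give each marker its own rule in the app. Add a tenfold series of its target to marker-free irrigation water, in replicate, and take it through filtration, extraction and the chip. Analyse each extract by qPCR too. In another room, recover the chamber contents for electrophoresis. A ladder from an unchanged chamber shows that the dye missed amplification, whereas a signal only in qPCR points to weaker amplification.

Where the phone reaches the same limit as qPCR, allow "not detected". For markers that fall short or are still untested, display "no colour change, confirmation needed" and send the extract for qPCR. You cannot predict the size of any gap without measuring it in your water.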